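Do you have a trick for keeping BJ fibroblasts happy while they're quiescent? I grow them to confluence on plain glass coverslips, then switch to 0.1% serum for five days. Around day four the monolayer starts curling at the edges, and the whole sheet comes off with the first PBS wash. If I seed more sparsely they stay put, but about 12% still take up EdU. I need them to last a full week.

I'd coat the coverslips and start the starvation just before confluence. A dense fibroblast sheet pulls hard on itself and grips bare glass poorly, especially without serum to supply attachment proteins, so once an edge lifts, the rest follows.

For the next run:

- Wash the glass in 1 M HCl for a few hours, rinse thoroughly in water and sterilize in ethanol. Coat with 10 µg/mL fibronectin for an hour at 37°C. Collagen I at 50 µg/mL is a cheaper alternative.
- Switch at about 70 to 80% confluence, rinsing twice with warm serum-free medium. Carryover can easily multiply your 0.1% serum and may explain some of the EdU uptake in sparse cultures.
- Replace half the medium every two or three days, pipetting down the wall without uncovering the cells.
- Skip the wash before fixation. Add an equal volume of warm 8% formaldehyde directly to the medium for 15 minutes. If you must wash live cells, use warm PBS with calcium and magnesium, since adhesion depends on divalent cations.

If they still peel, move to tissue-culture-treated polymer coverslips or imaging dishes, which usually hold fibroblasts better. If you need glass, anchor the coating covalently using aminosilane and glutaraldehyde, then quench and wash well before seeding.

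If they stay attached but keep cycling, try contact inhibition in full serum on the polymer surface, provided your experiment doesn't require starvation. Avoid feeding in the last two days, because fresh serum can trigger a wave of S phase.

You can settle this in one week by comparing coated glass and polymer at roughly 60, 80 and 100% confluence. Add EdU for the final 24 hours and choose the lowest density that stays flat on day seven with under about 5% labeling. Include spares, and stain them in their wells, since a nick from forceps can start the whole sheet peeling.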